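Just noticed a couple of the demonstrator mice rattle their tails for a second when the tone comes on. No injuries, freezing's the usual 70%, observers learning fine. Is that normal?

Yes, that's normal. Tail rattling is a recognized response to threat in mice, and a brief burst at the onset of a tone that predicts shock fits that well. It's best known from aggressive encounters, but it also appears during fear conditioning, and some individuals do it more than others.

With no injuries, your usual 70% freezing and observers learning well, there's no reason to change the shock level or exclude those animals. Automated scoring may count the rattle as movement, but one second is only about 3% of a 30 second tone. Note which mice do it in case you want to score it later, and carry on as planned.

It would only deserve a closer look if you also saw it in the home cage alongside chasing or bites on the rump and tail. That would point to fighting, and you'd separate the aggressor.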